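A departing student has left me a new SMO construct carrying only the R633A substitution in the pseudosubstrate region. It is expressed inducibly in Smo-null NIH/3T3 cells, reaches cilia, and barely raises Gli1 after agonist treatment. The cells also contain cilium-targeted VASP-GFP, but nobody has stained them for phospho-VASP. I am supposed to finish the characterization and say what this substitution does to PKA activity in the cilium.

I should measure ciliary PKA as its own question and leave the answer open despite the Gli1 result. The triple mutant W622A/R632A/R633A includes this very substitution and loses transcription, yet still suppresses the reporter. A low signal from R633A would therefore be unsurprising, and writing "fails to inhibit ciliary PKA" now could be plainly wrong.

The controls matter most. I need null cells, wild-type rescue and A635S. That last mutant does weaken suppression, possibly because PKA phosphorylates the introduced serine and departs, although it may fall short of the null signal. Since laboratories have not all seen the same behavior, I must check that these controls separate in my hands.

On the first day, I will induce to comparable ciliary SMO levels, so that overexpression cannot cover a modest defect, and start 24 hours of 100 nM SAG. On the second, I will collect parallel Gli1 samples and pulse the coverslips with forskolin for 15 minutes. My starting dose is 100 nM, subject to a titration for an intermediate, H89-sensitive signal.

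Once they are stained, GFP sum projections will supply the masks. A dilation of some ten pixels supplies the local background ring. I will subtract ring means from ciliary means in both colors, divide phospho-VASP by GFP, and compare one average per biological repeat.

Should R633A suppress, a 16-hour exposure to 100 ng/mL pertussis toxin will test reliance on Gαi/o, provided that it abolishes suppression through SSTR3. A SAG dose series might reveal a subtler defect, though that idea is untested even for the triple mutant.

If the assays disagree, I will report each. Residual inhibition, an insensitive reporter and failure at another transcriptional step would all remain possible, and endogenous SMO might behave differently.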